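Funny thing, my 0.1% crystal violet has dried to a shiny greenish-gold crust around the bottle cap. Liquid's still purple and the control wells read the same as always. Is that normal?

Yes, that's normal. Solid crystal violet has a metallic green-gold sheen, because the packed dye strongly reflects some of the wavelengths it absorbs in solution. A little has crept into the cap threads and dried there. With the liquid still purple and your controls unchanged, you can keep using the bottle.

The only real nuisance is a flake dropping into a well and giving one oddly high reading, so it's worth a quick clean:

1. Put on gloves and eye protection, and stand the bottle on paper towel. The crust is concentrated dye, which stains fiercely and is a suspected carcinogen.
2. Wipe the cap and neck with a tissue dampened with 70% ethanol. Avoid scraping it dry, as that scatters specks that turn up purple whenever the bench gets wet. Put the tissue in your dye waste.
3. Check that the cap still seals, and wipe the rim after pouring so the crust doesn't return.

If you ever see particles in the liquid or dark specks in your blanks, filter the stain or make a fresh batch between experiments.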